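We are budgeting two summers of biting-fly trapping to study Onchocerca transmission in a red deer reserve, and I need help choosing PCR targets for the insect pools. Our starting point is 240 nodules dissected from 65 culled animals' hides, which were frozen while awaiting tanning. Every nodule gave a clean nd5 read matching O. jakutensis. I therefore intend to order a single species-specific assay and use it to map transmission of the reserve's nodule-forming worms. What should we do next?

Nodules taken from red deer hides mainly represent O. jakutensis, because that species clings to the skin while O. flexuosa tends to remain in the carcass's back fascia. Your reads justify including the first species, but cannot justify excluding the second. A single assay could leave a common parasite off your map for both summers.

Before ordering, attend the next cull. Take animals regardless of visible lumps, and keep each skin paired with its untrimmed carcass. Check the flesh side of the skin, concentrating on the lower back and thighs. On the carcass, check the thighs and the fascia between shoulder blades and sacrum. Note where every nodule lay, identify its worm by morphology and nd5, and work out each species' prevalence from deer examined in the appropriate tissue. Choose your targets from that result.

If trapping must begin first, budget for detecting both species and keep the insect DNA extracts. The proposal should describe O. jakutensis as confirmed and O. flexuosa as inadequately sampled. Further sequencing from the freezer would not change that description.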